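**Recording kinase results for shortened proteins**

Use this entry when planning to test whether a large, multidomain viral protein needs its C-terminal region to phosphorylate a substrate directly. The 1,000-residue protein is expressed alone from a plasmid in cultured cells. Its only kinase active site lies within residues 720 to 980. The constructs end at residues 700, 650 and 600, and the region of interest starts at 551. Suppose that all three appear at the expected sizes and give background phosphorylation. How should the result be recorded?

Inactive nested truncations can mislead when they share a defect and the remainder might work alone. A longer deletion of a large viral protein can then show partial function in cultured cells. Here, however, every construct has lost the only kinase active site, so deleting more cannot restore the activity. The ordinary reading applies.

1. Verify each construct by sequencing, because the interpretation depends on where it ends.
2. Run wild type and empty vector in the same assay. Wild type shows that the assay works, and empty vector gives the background from cellular kinases.
3. Keep the immunoblot with the activity data, since it shows that the proteins were present.
4. Report background-corrected phosphorylation as a percentage of wild type, so that runs can be compared.
5. Limit the claim to this activity, because the shortened proteins may retain other functions.

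Do not build a further deletion for this question. Record that the C-terminal region, which contains the catalytic site, is required for kinase activity.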